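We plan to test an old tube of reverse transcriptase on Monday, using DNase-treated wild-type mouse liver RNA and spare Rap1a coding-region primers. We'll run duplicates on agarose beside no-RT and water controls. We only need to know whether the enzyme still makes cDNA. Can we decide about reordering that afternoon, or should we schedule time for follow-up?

You will be judging a product by where it runs, and different molecules can run together. In selections for self-cleaving DNA, folded intact strands can travel with cut ones and be mistaken for them. Rap1a has its own version of this: two transcribed retrocopies, spliced messages reinserted into the genome, retain primer sites and give full-sized bands even in true knockouts. Your band may well be mixed.

That misleads only when the conclusion depends on which locus supplied the RNA. Yours concerns the enzyme, and a retrocopy's RNA needs reverse transcription just as the parent's does. Any product from leftover genomic DNA would show in the no-RT lane you already plan.

Decide on Monday. If both duplicates give the band and the controls are blank, the enzyme makes cDNA, and you needn't identify the product further.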